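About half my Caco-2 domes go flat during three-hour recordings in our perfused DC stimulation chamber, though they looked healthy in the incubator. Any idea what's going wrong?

My best bet is that the move into the chamber is deflating them. Cooling slows pumping, bicarbonate medium turns alkaline without CO2, and a change in osmolality shifts water. Use their usual medium, warmed and gassed, with 10 to 25 mM HEPES, confirm 37 °C at the cells, and allow 30 to 60 minutes to settle.

Next is mechanical damage, since a small leak empties a dome. Close the lid slowly with the outlet open, add a bubble trap and pulse damper, and try halving the flow.

The current could also be responsible, through heating, electrode products or making the sheet migrate. Use agar bridges, check temperature and outlet pH with the current on, and lower the field if domes drift.

To separate these, image three matched dishes every five minutes: one in the chamber without flow, one with flow, and one with flow and field. Gradual sagging in all three suggests medium or temperature, abrupt collapse with flow suggests mechanics, and extra losses with current implicate stimulation. Also photograph marked domes in the incubator three hours apart, because domes normally collapse and refill, even when the dish looks unchanged overall.

If losses persist, grow the cells on filters for about 21 days and measure transport in an Ussing chamber.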